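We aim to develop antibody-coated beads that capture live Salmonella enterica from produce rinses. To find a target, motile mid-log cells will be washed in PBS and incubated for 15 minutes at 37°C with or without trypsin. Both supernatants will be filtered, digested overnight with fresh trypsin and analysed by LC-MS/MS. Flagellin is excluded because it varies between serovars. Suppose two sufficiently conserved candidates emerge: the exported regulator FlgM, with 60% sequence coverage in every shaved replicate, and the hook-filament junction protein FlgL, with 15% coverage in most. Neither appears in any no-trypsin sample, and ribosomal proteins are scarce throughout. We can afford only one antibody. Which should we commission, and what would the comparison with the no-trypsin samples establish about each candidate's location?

A bead can capture a bacterium only through something that stays attached to it, so consider where each protein goes after it is made. FlgM works in the cytoplasm until the hook is complete, and is then exported through the flagellum into the liquid. FlgL takes the same route but assembles between hook and filament, where it remains.

Washing removes previously secreted protein, yet live cells may keep exporting during fifteen warm minutes. FlgM could therefore meet trypsin without ever residing on the surface. It is small and largely disordered, so high coverage is unsurprising. FlgL is folded into a structure with few copies per flagellum, which makes modest, intermittent coverage reasonable. Lysis is an unlikely explanation for either, given the scarce ribosomal proteins.

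Shouldn't secreted FlgM appear in the control, though? It should if it survives until the overnight digest. But it reaches the filter as peptides in one arm and as intact protein in the other. A trace of intact protein could stick to the tube, cells or membrane while its peptides pass through. Trypsin might also alter export by damaging flagella. Neither explanation is demonstrated, but the control excludes neither.

The same caution applies to FlgL, since unassembled subunits can be secreted and broken flagella may be retained by the filter. For both candidates, the comparison establishes only that recovery depends on trypsin being present before filtration. It does not establish surface attachment for either. The case for FlgL rests on its structural role.

That leaves the bead itself. The junction is a small target near the cell body, and flagella can break off or be sparse on bacteria from produce. These are real risks, but an antibody against FlgM would probably just collect free protein.

Commission the antibody against FlgL, targeting its conserved outward-facing regions. Before scaling up, measure viable capture from spiked rinse against beads carrying an irrelevant antibody. I am very confident FlgL is the better choice, but only moderately hopeful of efficient capture.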